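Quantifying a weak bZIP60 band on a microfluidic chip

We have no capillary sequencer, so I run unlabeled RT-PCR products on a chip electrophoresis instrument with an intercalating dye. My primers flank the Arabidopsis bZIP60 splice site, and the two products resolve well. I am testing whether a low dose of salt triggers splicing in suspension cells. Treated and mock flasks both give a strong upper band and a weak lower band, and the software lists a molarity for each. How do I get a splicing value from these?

Most people would divide the lower band's molarity by the sum and check that the water lane is empty. That can report splicing where none exists. PCR on unspliced bZIP60 can make a little spliced-size product, probably because of the double hairpin, and a water lane has no template to expose it. The evidence comes from capillary electrophoresis, but a product made in the PCR tube will reach your chip too. Subtracting the mock flask is also unreliable, since it may have real splicing or a different amount of unspliced transcript.

1. Above all, find out what genomic DNA gives on your instrument. It has no spliced molecules, so its lower band is background. Amplify replicates at about the same unspliced input as your cDNA, using the same primers, polymerase and cycles, and run them together with the samples.

2. Dilute the template serially and see whether both bands follow. Diluting finished product will not undo a PCR plateau.

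3. If both are linear, take f = lower / (lower + upper), using molarities. Count a slower third band, probably heteroduplex, as half of each. Obtain b the same way from genomic DNA, and report 100 × (f − b) / (1 − b) percent.

4. If the upper band levels off whenever the lower is measurable, abandon percentages, because they will be too high. Carry a dilution series of in vitro transcribed spliced RNA through the whole procedure. Start around 1 to 1,000 copies and extend it if your chip needs more. Fit area against copies where the response is linear. Multiply each sample's interpolated copies by its cDNA dilution factor, divide by micrograms of input RNA, and subtract the genomic background in the same units.

5. Call a flask positive only when its uncorrected signal exceeds the genomic mean by three standard deviations. DTT-treated cells should do so clearly. IRE1 double mutant cDNA, if you can get it, also checks reverse transcription and should correct to about zero.

Compare salt with mock using the corrected values. Anything under the cutoff is "no splicing detected above background," which still allows for activity too weak to see.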